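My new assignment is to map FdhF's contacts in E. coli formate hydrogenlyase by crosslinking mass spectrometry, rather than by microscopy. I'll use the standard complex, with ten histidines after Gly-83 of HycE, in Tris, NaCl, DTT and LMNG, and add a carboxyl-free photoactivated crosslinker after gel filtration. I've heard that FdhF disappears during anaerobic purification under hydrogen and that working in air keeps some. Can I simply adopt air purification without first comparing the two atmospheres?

Yes. This is the very complex and buffer for which the trade-off holds, and the instrument I use afterwards doesn't change what comes off the column. Under 3–4% hydrogen in the chamber, I'd get high uptake activity with FdhF all but gone. In air I'll keep it on part of the population, with about 20-fold less activity, an impaired [NiFe] site and more loss of HycC and HycD. My best bet is that reduction weakens the binding, though chamber handling could be responsible, or oxidation could be making the contact artificially firm. A split batch would be worth the effort for a related complex or hydrogen-free nitrogen, and I'm using neither.

I'll start with 10–20 g of cells grown by anaerobic glucose fermentation, and work in air from there. They go into 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT with 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors. Lysis takes two passes at 1.8 kbar. I'll clear for 15 minutes at 4,000g and bring down the membranes with an hour at 100,000g.

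Next comes an hour's extraction in that buffer with 0.5% LMNG, followed by 0.005% in everything afterwards. I'll load a 5 mL nickel column at 50 mM imidazole, wash for six column volumes, and ramp to 1 M, saving the 70–300 mM fractions. After concentrating to 2–4 mg/mL, I'll gel-filter and take the earlier main peak, which still has the membrane subunits.

Before adding crosslinker, I'll do the ordinary identity check, looking for an 80 kDa band eluting alongside the Hyc subunits and confirming it by mass spectrometry. An activity assay can't stand in for that. If the crosslinking chemistry forces a buffer change, I'll look at retention again.

I'm going straight to air purification, and I'll write up the crosslinks as contacts within the air-exposed complex.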